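What does a quality filter remove besides noise? Microbiologists who sort bacteria with a sugar-binding protein often exclude species undetected in the starting sample. Some of these are true binders, too rare to be seen until sorting enriched them, and they never reach a binding test.

Biophysicists who time rotary motors by watching attached beads often accept only clear circular tracks. Many working motors trace blobs, however, and the clear circles can be disproportionately slow. Maximum speed is then underestimated, although the kinetic curve fits well. Each rule describes the obvious positive and excludes another kind unexamined.

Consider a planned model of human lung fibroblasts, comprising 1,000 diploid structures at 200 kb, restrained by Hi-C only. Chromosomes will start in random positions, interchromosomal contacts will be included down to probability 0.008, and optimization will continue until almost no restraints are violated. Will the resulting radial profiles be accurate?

The plan imposes a minimum strength and then judges success on the survivors. Such a test cannot expose a systematic loss. Infrequent contacts correspond to the scarce binders, and the low violation count to the reassuring kinetic fit.

What the loss does is particular to genome modelling. Rare interchromosomal contacts are so plentiful that they jointly arrange the chromosomes. Expect distorted radial profiles and weakened A/B compartment segregation, in a model that appears finished.

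A cutoff of 0.008 is too high, and should be lowered to about 0.002. This retains contacts expected in 1,000 × 0.002 = 2 structures. Introduce them in descending stages, alternating contact assignment with coordinate optimization until each stage converges. As the value rests on idealized simulations, validate the final positions against unfitted lamin DamID or imaging.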